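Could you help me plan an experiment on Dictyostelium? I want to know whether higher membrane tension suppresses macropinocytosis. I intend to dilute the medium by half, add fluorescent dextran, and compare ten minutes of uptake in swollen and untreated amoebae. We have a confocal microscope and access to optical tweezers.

First find out whether dilution raises tension. Neutrophil-like HL-60 cells lacking WAVE roughly double their volume in half-strength medium with no detectable lasting increase in tether force, the usual tension readout. Labs report differing results, and amoebae need their own test.

Measure volume and pull membrane tethers from the same amoebae before dilution and throughout those ten minutes. Include an isotonic sham and a treatment known to change force. If force clearly exceeds sham, run your uptake assay, controlling for other osmotic effects. Otherwise, don't attribute altered uptake to tension.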